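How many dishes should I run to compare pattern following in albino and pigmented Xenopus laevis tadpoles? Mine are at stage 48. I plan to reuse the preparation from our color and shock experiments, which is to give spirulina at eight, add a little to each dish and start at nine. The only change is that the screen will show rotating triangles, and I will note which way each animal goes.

The spirulina at eight and in the dishes is what stands out. It helps tadpoles learn shock avoidance, but here it will probably leave many too inactive to have a direction. Score those as misses and good eyes look bad; leave them out and your numbers dwindle. Extra dishes will not remove that bias.

Put both strains in clean medium at nine the previous morning and feed only after testing. Nobody has pinned down the ideal gap, so pilot 24 hours, check their condition, and use the share swimming to help plan your dish count.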